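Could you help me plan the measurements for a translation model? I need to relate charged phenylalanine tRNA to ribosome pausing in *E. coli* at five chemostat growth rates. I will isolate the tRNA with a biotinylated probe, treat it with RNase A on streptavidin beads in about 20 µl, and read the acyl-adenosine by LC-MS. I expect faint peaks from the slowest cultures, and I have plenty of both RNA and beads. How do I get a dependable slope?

Fix one bead mass for all five growth rates, starting with just enough rated capacity for your probe. Doubling that in so small a digest sacrifices about 60% of the signal, so topping up the slow cultures would mimic low charging and distort your slope.

This is established for your tRNA on only one bead product. Test the starting mass against double on replicate portions of one extract, and keep the one with greater normalized signal. Use your spare RNA to strengthen faint peaks, give every culture that same input, and fit the slope to those measurements.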